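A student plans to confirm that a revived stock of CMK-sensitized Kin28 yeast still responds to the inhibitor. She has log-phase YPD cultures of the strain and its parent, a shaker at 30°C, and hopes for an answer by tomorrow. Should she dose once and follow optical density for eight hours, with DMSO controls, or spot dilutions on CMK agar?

Following a single dose for several generations invites a false negative, because cells may recover and conceal an early effect. That can happen with sensitized Bur1, whose activity starts to return in liquid within about one cell cycle, probably through new synthesis as free drug declines. Bur1 strains are therefore better tested on 10 µM CMK agar, although experience varies between laboratories.

To mislead, however, recovery must be sufficient to restore growth. Her kinase is Kin28, and sensitized Kin28 cells arrest strongly in liquid. Plates would cost two or three days for the same answer. She should run the growth curves as usual, checking that the sensitized strain stalls in CMK while the parent and DMSO cultures keep growing.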